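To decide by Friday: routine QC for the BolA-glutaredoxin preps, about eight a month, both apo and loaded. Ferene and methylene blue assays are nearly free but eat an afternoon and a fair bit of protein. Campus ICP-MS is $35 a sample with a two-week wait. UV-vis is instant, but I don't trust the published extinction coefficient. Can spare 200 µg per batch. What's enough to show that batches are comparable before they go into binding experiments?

I'd use UV-vis on every batch, calibrated once against ferene and methylene blue on three good loaded preps. Comparability doesn't require the published coefficient.

Scan 250 to 700 nm in a sealed anaerobic microcuvette, keeping buffer and glutathione constant. About 100 µg in 100 µL should do, and it's recoverable. Compare spectral shape and the ratio of the main cluster peak to A280, starting with a tolerance of 10%. Apo should lack cluster bands.

Add a Bradford and a nonreducing gel with 2 µg per lane to catch degradation and disulfide dimers. Spend 50 µg on analytical sizing if you have a column, since aggregates skew binding.

Repeat the chemical assays for outliers. Save ICP-MS for an apo batch that sizes or binds oddly, since colorless zinc could be occupying the cluster site. Freeze aliquots of one good batch as your reference.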